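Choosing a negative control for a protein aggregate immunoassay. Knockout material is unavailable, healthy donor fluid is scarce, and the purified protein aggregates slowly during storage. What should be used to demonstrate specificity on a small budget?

Use a positive sample immunodepleted of the target, alongside the same sample mock-depleted with isotype-matched IgG. Two rounds on beads, ideally with an antibody against a different epitope, should remove most of the signal while the mock retains it. Add wells with an irrelevant capture antibody to reveal nonspecific binding.

To show specificity for aggregates, compare them with the native form (monomer or normal oligomer) at the same mass concentration. Isolate it by size exclusion and use it that day, snap-freezing spare single-use aliquots at minus 80 and checking one after thawing. Without a column, spin at 100,000 g for an hour, although small oligomers may remain.

Save donor fluid for a final background and spike recovery check. If the protein normally forms oligomers, though, test some against patient samples before choosing antibodies, since native oligomers can bridge identical capture and detection antibodies. If donors read high, try a detector against an epitope exposed only by unfolding.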